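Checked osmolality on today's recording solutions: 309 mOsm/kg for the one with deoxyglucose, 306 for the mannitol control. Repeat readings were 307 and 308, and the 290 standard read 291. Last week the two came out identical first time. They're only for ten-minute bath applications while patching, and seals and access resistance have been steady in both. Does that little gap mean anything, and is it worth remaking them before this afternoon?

No, the gap doesn't mean anything, and I wouldn't remake them. Each solution averages out at 307 to 308 mOsm/kg, and the order reversed when you repeated the readings, which is what ordinary measurement scatter looks like. A spread of 2 or 3 mOsm/kg is typical for a bench osmometer, and your standard reading of 291 shows the calibration is fine. Last week's identical numbers were just chance agreement within that same scatter.

Even a real difference of that size would be only about 1%, too little to matter for a ten-minute application, and your steady seals and access resistance fit with that. Note the readings and use both solutions this afternoon.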